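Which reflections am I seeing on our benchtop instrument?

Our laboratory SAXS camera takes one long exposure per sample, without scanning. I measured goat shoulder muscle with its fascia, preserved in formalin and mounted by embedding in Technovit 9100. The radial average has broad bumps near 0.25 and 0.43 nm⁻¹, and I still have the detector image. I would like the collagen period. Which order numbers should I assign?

Test those bumps as muscle reflections first. Multiplying their positions by 0.7 recovers approximately the native (1,0) and (1,1) values, and their ratio is near √3. Confirm on your image that they lie perpendicular to the muscle fibres.

In this resin, the fragile myofilament lattice can keep diffracting at about 1.4 times its original q while sturdy collagen loses every peak. Without a meridional series at 2πn/D, you cannot extract D, even though collagen may remain. The evidence is slim, so check a piece kept in formalin alone, which also suits your measurement better.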